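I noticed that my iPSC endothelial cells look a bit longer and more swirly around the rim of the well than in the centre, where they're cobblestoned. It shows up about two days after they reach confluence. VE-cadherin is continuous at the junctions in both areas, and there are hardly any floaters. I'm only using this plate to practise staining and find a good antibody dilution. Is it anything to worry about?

No, that sounds like a healthy monolayer. Continuous VE-cadherin and hardly any floaters are what you want to see, and endothelial cells often form swirls after confluence. At the rim they tend to line up along the wall, and they experience slightly different seeding density and medium movement.

The plate is fine for finding your dilution:

1. Fix any remaining wells in the next day or so, before they overgrow. Use 4% paraformaldehyde for 10 to 15 minutes at room temperature, pipetting gently down the wall so the sheet doesn't peel.

2. Permeabilise with 0.1% Triton X-100 for 5 to 10 minutes if the epitope is intracellular, then block in 3% BSA for 30 to 60 minutes.

3. Try twofold dilutions around the datasheet suggestion, typically 1:100 to 1:800, overnight at 4°C. Keep the secondary constant at about 1:500 and include a well without primary.

4. Image every well at the same exposure and position, ideally in the cobblestoned centre, since cell shape and edge optics affect apparent brightness. Choose the most dilute condition that gives crisp staining with low background.

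If you'd like more even plates later, rock them in a cross after seeding and leave them level for 15 minutes before they go into the incubator.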